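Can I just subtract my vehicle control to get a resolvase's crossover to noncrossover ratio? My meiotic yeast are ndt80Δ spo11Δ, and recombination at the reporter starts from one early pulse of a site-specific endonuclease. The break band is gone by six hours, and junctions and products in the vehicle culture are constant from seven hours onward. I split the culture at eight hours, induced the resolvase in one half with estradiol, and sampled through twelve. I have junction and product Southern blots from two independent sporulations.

Yes, ordinary subtraction is appropriate here.

It becomes misleading when arrested cells keep making Spo11 breaks. Those breaks supply young intermediates that mature into noncrossovers in the control, but that an induced nuclease probably cuts. The control then overstates the background, and an unbiased enzyme can look crossover-specific. Your cells have no Spo11, and their single round of breakage had stopped yielding products before induction. There is no ongoing noncrossover production for the resolvase to displace, so you can work with the blots you have.

1. Quantify the crossover and noncrossover bands on unsaturated exposures, expressing each as a percentage of total lane signal. If your reporter detects different fractions of the two classes, apply its usual correction.
2. Subtract the twelve-hour vehicle crossover value from the twelve-hour induced value. Do the same for noncrossovers, always pairing halves of the same sporulation.
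3. Divide the crossover difference by the noncrossover difference. A result near one means unbiased resolution, while a result well above one means that crossovers are favored. If the denominator is within the noise, report the two differences instead of an unstable ratio.
4. Confirm on the junction blots that joint molecules fall as products rise in the induced half. If you have psoralen-crosslinked DNA left, a two-dimensional gel will show whether the starting material was mostly interhomolog double Holliday junctions.
5. Calculate each sporulation separately and show both values. Because your vehicle culture is flat, using the eight-hour sample as the baseline should give essentially the same answer, which is a handy check on your quantification.

Two replicates at one reporter can separate a strong preference from little or none, but they will not support fine distinctions. Describe the result as what the enzyme does to these accumulated junctions, since its contribution to normal meiosis is a separate question.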